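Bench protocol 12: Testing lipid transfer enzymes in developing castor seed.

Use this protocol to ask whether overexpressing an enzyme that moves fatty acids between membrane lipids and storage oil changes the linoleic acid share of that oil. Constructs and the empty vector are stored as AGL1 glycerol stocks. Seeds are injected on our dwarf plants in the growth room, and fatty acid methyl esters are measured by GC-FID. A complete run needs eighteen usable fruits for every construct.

1. **Inject at about 40 days after pollination, and tag flowers so that you know the date.** This choice largely decides whether there will be a harvest. Do not go early to get ahead of oil deposition, because virtually all seeds treated at 20–30 days die within the following 20 days. Day 40 combines tolerable survival with the highest rate of oil synthesis. Day 50 is safer for the seed but too late to change much oil.

2. **Set aside enough fruits to lose 50–60%.** The precautions below do not remove this loss. The starting number is the target divided by the product of the surviving and expressing fractions. Eighteen usable fruits require 45 at 40% survival, or 75 if only 60% of those survivors express the construct.

3. **Section a few spare fruits first.** Cultivar and room temperature affect development, so look for clearly defined endosperm that is laying down oil and has yet to dry. The recommended age has not been widely verified. If in doubt, follow batches injected at 35, 40 and 45 days for the entire incubation, then select the earliest with sufficient expressing survivors.

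4. **Prepare a dilute suspension.** Harvest AGL1 by centrifugation at an optical density of 0.2. Resuspend to the original volume in MS medium supplemented with sucrose at 30 g/L and acetosyringone at 100 µM. The acetosyringone primes DNA transfer.

5. **Vent and infiltrate each seed.** Leaving the fruit attached, guide a 0.33 mm needle through its wall into the endosperm. Puncture the seed again to limit pressure, and dispense approximately 300 µL. These are working conditions, and whether a gentler technique could save younger seeds is unknown.

6. **Inspect regularly and pick survivors 20 days after treatment.** Use only the final count for future planning, since seeds continue to abort after the first few days.

7. **Establish expression before interpreting the chromatograms.** Use empty-vector fruits injected at an identical age as the reference, because composition changes during development. Expect previously stored oil to soften any difference. Report each group's abortion rate, as selective loss can skew the result.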